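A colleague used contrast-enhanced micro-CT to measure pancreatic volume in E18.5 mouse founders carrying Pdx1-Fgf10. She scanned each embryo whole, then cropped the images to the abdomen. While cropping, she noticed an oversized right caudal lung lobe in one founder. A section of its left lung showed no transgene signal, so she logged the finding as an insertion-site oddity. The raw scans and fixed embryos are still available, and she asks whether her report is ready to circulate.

The lung entry needs more work. This construct can be expected to deform the lung in something like half of founders, sometimes in a single lobe, so a left-sided section cannot explain a right-sided lesion. Lung buds briefly express weak PDX1, and FGF10 apparently keeps those cells and their promoter activity going.

She should reopen every uncropped scan and segment all five lobes individually, comparing size and, where resolvable, terminal branch spacing with nontransgenic littermates. Neighboring transgenic lobes are unsafe negatives because they may have met FGF10 earlier.

Next, she should section every lobe at several depths for transgene-specific in situ hybridization, adding RT-PCR if usable RNA remains. A few secreting cells can distort a large region while escaping a single section. Co-staining for FGF10 and PDX1 will show whether PDX1 has lingered abnormally.

Finally, she should count independent founders with any affected lobe. Recurrence would point to the construct itself. The expected frequency is based on little evidence and the mechanism is inferred, so she should report her own count.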